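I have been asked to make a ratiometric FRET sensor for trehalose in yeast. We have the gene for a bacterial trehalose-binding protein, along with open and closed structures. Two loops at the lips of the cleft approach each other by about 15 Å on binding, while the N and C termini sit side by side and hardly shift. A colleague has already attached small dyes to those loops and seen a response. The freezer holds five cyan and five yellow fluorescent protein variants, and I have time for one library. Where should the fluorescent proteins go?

The loops tempt me, but the dye result only shows that they tolerate something small. Two whole fluorescent proteins could disturb folding or stop the cleft from closing.

Nor should I write off the termini. Efficiency is E = 1/[1 + (r/R0)^6], where r is the separation and R0^6 is proportional to the orientation factor κ², which runs from 0 to 4. Tightly tethered fluorophores can therefore respond by turning. Adjacent termini can give more hits than mobile loops, so they get my one library, and I will use circular permutants to vary the angles.

1. I will build donor–linker–intact binding protein–linker–acceptor, with exchangeable fluorophore cassettes.
2. I will make sure that my variants include native and circularly permuted forms, then cross all five donors with all five acceptors. I cannot predict the good pairs, so all 25 stay in.
3. I will record full emission spectra at low and high trehalose.
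4. I will keep clones whose donor and acceptor peaks move reproducibly in opposite directions, whether FRET rises or falls. Large brightness changes without that signature get rejected.
5. I will vary each linker independently over three, five and seven residues, leaving rigid polyproline as a low priority.
6. I will confirm reversible FRET by donor lifetime, using E = 1 − τ(sensor)/τ(donor alone). The shift may be only a couple of tenths of a nanosecond.
7. I will titrate purified sensor with trehalose, likely competitors such as maltose, and mixtures, because fusion can alter selectivity.
8. I will recalibrate in yeast cytosol, since affinity and response size can change with location.

The evidence favouring termini is narrow, and both explanations are unproven, so my spectra will have to decide. If the termini prove necessary for function or the library fails, I will try exposed loops away from the pocket.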